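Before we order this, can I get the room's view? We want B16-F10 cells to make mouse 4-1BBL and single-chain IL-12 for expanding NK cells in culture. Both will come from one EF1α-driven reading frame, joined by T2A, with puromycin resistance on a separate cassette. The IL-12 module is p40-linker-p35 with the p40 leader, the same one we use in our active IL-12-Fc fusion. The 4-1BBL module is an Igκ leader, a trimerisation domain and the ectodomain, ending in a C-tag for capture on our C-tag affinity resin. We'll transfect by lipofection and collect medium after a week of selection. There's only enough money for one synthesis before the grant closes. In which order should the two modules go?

The construct gives one transcript, and the ribosome skips a peptide bond near the end of T2A. The upstream protein keeps most of that peptide on its C-terminus, while the downstream protein starts with a proline. What matters is which module can tolerate which remnant.

Both products then have to enter the endoplasmic reticulum. Each has its own leader, and an extra proline should leave with the downstream leader when it is cleaved, so secretion does not favour either order. Some ribosomes will drop off at the junction, lowering the downstream yield, but that should cost quantity rather than function.

If 4-1BBL goes first, it reaches the medium with the T2A remnant attached after its C-tag. The resin needs that tag at the very end of the chain, with a free carboxyl group, so well-folded ligand would probably run into the flow-through. A furin site would not reliably rescue it, because the leftover residues would need to be trimmed exactly. I would not stake the only synthesis on that.

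If IL-12 goes first, the remnant sits on p35. The same module is active as an Fc fusion, presumably joined at that end, which is good reason to expect it to tolerate a short tail. The ligand then finishes at the stop codon with its tag exposed.

Selection on a separate cassette may leave some resistant cells that express poorly, but that affects both orders equally. At the resin, IL-12 should flow through while the ligand binds. Any unskipped fusion would also bind, however, and could carry IL-12 activity into the ligand preparation.

I would order IL-12 first, then T2A, then 4-1BBL with its Igκ leader, placing the stop codon immediately after the C-tag. My one check would be a reducing blot of the first medium and eluate for p40, to see how much remains fused. I am very confident that this is the right order, though less sure of the yield after only a week of selection.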